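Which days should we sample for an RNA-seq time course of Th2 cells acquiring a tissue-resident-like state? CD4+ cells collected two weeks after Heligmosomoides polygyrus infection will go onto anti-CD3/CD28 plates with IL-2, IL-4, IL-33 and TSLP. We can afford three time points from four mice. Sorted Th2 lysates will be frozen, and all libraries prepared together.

Library batch is what people usually fear in a time course, but your single preparation removes it.

Look instead at restarting activation in cells that have already been primed. Reapplying an early cue can change where cells end up, and then no choice of sampling days captures the transition you wanted.

In this system, anti-CD3/CD28 depresses ST2+ frequency and number even when IL-33 is supplied. Why is unresolved. Your series would largely describe restimulation, and you might label those genes a tissue programme.

Build the schedule around uncoated wells containing 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, with no stimulating antibodies or IL-4. TSLP adds no yield without IL-25, and the pair gives less well characterized cells, so I would omit it. ST2+ cells accumulate progressively under these conditions, so sample days zero, three and five from each mouse, checking ST2 by flow each time.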